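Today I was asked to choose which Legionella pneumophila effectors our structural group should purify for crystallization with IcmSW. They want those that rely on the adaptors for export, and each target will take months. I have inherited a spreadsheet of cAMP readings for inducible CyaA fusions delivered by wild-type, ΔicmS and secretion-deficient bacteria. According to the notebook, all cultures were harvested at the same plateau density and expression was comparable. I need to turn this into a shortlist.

A low signal from stationary ΔicmS bacteria can reflect either a need for the adaptor or loss of DotL, which this mutant degrades as growth stops. Equal density and expression cannot separate the two. Ranking this spreadsheet could therefore commit months to an effector that never uses IcmSW. The size of the bias is not established, so I cannot simply correct the numbers.

I will repeat the candidates while DotL is intact, locating that window by hourly immunoblots. Since Dot/Icm functions during exponential growth, I can add IPTG early in that phase, induce for around 2.5 hours as a starting point, and harvest late in it, before DotL falls. Equal washed inocula will go onto U937 cells for an hour before I measure cAMP.

My score will be background-subtracted mutant cAMP divided by background-subtracted wild-type cAMP. I will shortlist low scorers only from runs with comparable expression, RalF near one and SdeA far lower. A depressed RalF score means trying younger cultures. Adding RalF from plateau cultures will show how skewed the old conditions were.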